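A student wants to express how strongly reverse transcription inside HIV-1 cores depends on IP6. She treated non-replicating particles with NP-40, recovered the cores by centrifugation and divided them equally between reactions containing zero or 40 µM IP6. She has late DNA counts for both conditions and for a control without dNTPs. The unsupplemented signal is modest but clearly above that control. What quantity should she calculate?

Let N be the number of cores per tube, p the fraction that remain intact long enough to finish synthesis, e the late copies detected per surviving core, and B the background. The measured count is L = Nep + B.

Both tubes share N. If they also share e, then

R = (L with IP6 − B) / (L without IP6 − B) = (p with IP6) / (p without IP6).

Now suppose that something else protects a fraction m of the cores as effectively as IP6 does. The observed ratio becomes 1 / [m + (1 − m)/R], which approaches one as m approaches one, even though supplemented yield is unchanged.

Residual envelope may act this way in particles opened with under about 2.5 µg/mL melittin at 50 nM capsid protein, although direct evidence is lacking. In that setting, one raises melittin in paired reactions with and without IP6 until the ratio plateaus.

Here NP-40 has dissolved the envelope, so the membrane term drops out. She should calculate R directly and report it as fold stimulation by IP6, with its variation across replicates.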